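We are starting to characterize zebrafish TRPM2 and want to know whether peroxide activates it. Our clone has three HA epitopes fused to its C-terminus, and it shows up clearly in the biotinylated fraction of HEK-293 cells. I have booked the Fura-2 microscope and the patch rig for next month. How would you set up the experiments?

First make a version with a stop codon directly after the first HA, plus an untagged version. Human TRPM2 with your tag reaches the surface yet loses nearly all peroxide responsiveness and much of its ADP-ribose current, and trimming to one copy largely reverses this. The sea anemone channel instead gains a peroxide response, so neither predicts zebrafish. Compare all three constructs and mock cells using 10 mM H2O2 and, separately, 0.2 and 0.6 mM pipette ADP-ribose at equal calcium. Watch for gains and losses, and trust the untagged channel wherever they disagree.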